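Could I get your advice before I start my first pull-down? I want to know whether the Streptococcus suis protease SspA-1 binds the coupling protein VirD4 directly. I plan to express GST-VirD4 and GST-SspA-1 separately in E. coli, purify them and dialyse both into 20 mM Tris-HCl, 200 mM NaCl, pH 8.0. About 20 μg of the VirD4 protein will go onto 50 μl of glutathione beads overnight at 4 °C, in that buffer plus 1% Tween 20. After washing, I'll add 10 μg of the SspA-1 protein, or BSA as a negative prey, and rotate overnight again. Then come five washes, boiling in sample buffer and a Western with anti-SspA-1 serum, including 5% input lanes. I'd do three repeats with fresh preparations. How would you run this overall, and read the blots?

The glutathione beads capture any folded GST, and here both proteins carry it. Fifty microlitres of resin typically holds a few hundred micrograms, so 20 μg of bait leaves most sites free. Dialysis removes the glutathione used for elution, leaving GST-SspA-1 ready to bind those sites. Tween, salt and five washes will not dislodge it. GST also dimerises, so subunit exchange could add signal, although direct capture should dominate.

BSA cannot expose this problem, because it has no GST and the antiserum should not recognise it. Serum raised against a GST fusion could also detect the bait itself. Ordinary sticking of SspA-1 to agarose or GST is a much smaller concern in this buffer.

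As planned, a strong SspA-1 band should appear in all three repeats whether or not it binds VirD4. The prey should instead be His-tagged, or cleaved and cleared of GST and uncut fusion on glutathione resin. It can then be tested against GST-VirD4, equimolar GST and empty beads, alongside a bait-only lane and the 5% input. Two to four hours with PMSF would limit digestion of the bait, whose integrity should be checked by staining. Prey recovered with GST-VirD4 clearly above both GST and empty beads would support direct binding.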